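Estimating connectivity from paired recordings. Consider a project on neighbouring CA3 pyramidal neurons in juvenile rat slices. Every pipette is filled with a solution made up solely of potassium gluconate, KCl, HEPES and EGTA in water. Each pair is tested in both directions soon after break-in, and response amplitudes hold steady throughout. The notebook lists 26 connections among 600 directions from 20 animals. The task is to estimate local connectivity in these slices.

Paired recording can undercount CA3 connections when the pipettes contain ATP and GTP, possibly because these spill during approach and suppress transmission. Such data call for a comparison with nucleotide-free solution. Here the recipe already contains neither compound, so that concern does not arise and no extra condition is needed. Divide connections by tested directions in the ordinary way: 26/600 is about 4.3%. Obtain a confidence interval by resampling animals, and state the solution and cell spacing. As always, the estimate describes detectable connections within the slice.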